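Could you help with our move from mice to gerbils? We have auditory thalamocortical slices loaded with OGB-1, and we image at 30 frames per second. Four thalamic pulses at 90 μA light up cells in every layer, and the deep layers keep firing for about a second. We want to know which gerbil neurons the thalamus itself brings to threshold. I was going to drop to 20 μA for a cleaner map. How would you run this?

Turning the current down is the usual choice, but it assumes that direct spiking begins before network firing does. Your prolonged discharges look like UP states, recurrent bursts that often need less current than short-latency spikes. Getting below their threshold can therefore lose the cells you want. Your present recordings overcount instead, because imaging cannot separate direct spikes from burst spikes.

The evidence for this ordering is thin and comes from mice, so first run an intensity series with cell-attached recordings. If reliable, pulse-locked spikes appear well below the burst threshold, normal ACSF may suffice. Otherwise, keep the input strong and quiet the network as follows.

1. Center the image on the largest early layer 4 field response. Then monitor layer 5 for sustained multiunit activity at 0.5–3 kHz.
2. Find a current at which four pulses at 40 Hz evoke UP states on consecutive trials in normal ACSF, and image that reference.
3. Switch to ACSF with about 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate.
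4. At that same current, verify that the bursts are gone and the early field potential is intact. This is the decisive check. If bursts remain, reduce the current and retest both solutions.
5. Map in the high-divalent solution, averaging at least nine burst-free trials. Accept cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms.
6. Wash out and check that the reference response returns.
7. Patch some responders, looking for latencies under 10 ms and jitter under 1 ms, and calibrate optical detection against cell-attached spikes.
8. End with CNQX plus APV to reveal antidromic cells.

Expect a much sparser map. High divalents raise spike threshold, so some real targets may be missing.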